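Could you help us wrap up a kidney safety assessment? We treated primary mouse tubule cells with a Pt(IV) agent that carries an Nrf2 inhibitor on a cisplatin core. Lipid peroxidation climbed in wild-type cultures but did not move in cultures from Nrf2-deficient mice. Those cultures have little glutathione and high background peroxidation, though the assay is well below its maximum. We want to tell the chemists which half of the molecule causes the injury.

Start by establishing whether the deficient cultures unpack the agent. Nrf2 loss may hinder its reduction, silencing both halves despite high background and spare assay range. Low glutathione does not prove this, as protein cysteines can reduce Pt(IV).

Run free cisplatin alongside it to bypass reduction. Most importantly, follow cellular platinum, intact agent and freed inhibitor over time in each genotype. Equal uptake with less release signals an activation defect, whereas matching values support Nrf2 involvement. Findings differ between groups, so verify this in tubule cells before advising the chemists.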